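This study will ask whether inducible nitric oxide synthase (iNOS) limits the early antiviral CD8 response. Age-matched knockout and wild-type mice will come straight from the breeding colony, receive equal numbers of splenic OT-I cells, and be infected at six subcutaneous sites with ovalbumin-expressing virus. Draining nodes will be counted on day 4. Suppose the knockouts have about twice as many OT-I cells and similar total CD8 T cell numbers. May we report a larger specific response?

These mice undergo neither irradiation nor marrow transfer, so the ordinary comparison between genotypes applies.

The difficulty with iNOS node counts arises in chimeras. Irradiated deficient hosts given wild-type marrow fail to trap lymphocytes in nodes draining the infection, and have far fewer specific cells on day 4 than control chimeras. Since counts reflect recruitment as well as division, such groups need their swelling checked against their own uninfected controls, and their direction of effect checked against intact knockouts. Our animals are themselves the intact knockouts, whose nodes appear to swell normally. The analysis will proceed as follows.

1. We will pool the six draining nodes from each mouse on day 4. A fixed set keeps differences in dissection from appearing as differences in response, and the mouse will be the unit of analysis.

2. We will count live cells in each pool and use flow cytometry to find the fractions that are CD8 T cells and OT-I cells. The same gates will apply to both genotypes.

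3. We will multiply each fraction by the live cell count to obtain absolute numbers.

4. We will compare OT-I numbers between genotypes and report the knockout-to-wild-type ratio with its confidence interval, showing individual animals.

5. We will present total CD8 T cell numbers beside that result. Similar totals indicate that the excess belongs to the antigen-specific population, and that knockout nodes do not merely hold more CD8 T cells of every kind.

6. We will state the day and tissue in the conclusion, because the difference in nodes is minimal by days 6 to 8, when the excess shows in blood and spleen.

Given twice the OT-I count and similar CD8 totals, we will report that iNOS-deficient mice mount a larger specific response in draining nodes on day 4.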